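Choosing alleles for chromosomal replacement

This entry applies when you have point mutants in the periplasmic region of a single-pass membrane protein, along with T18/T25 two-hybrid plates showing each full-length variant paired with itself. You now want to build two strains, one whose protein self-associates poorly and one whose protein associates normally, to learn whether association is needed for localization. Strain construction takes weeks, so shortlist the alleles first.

1. Retest every allele without its membrane anchor before choosing. Full-length fusions can stay blue despite real defects, so your "normal" strain could carry a weakened protein.
2. Clone the entire periplasmic region, omitting the tail and transmembrane helix and adding no signal peptide. Cytoplasmic expression avoids membrane crowding and periplasmic bridging partners, the two suspected causes of masking.
3. Attach T18 and T25 N-terminally and mutate both fusions, since every copy in your strain will be mutant.
4. Spot beside wild type and empty vectors on 40 µg/mL X-gal and 100 µM IPTG overnight at 30°C. Pale spots are informative only if wild type is strong.
5. Immunoblot pale variants, because degradation also removes signal.
6. Shortlist one stable pale allele and one blue allele. Confirm both by crosslinking full-length protein in cells, since this approach has had little validation.

Rely on crosslinking instead if the helix drives association, folding requires periplasmic disulfides or cofactors, or the wild-type domain gives no signal.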